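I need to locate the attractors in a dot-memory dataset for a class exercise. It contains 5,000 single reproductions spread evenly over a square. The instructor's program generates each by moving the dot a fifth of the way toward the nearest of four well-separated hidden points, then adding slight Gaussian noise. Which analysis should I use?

Best answer: Noise won't trouble you with so many trials and so little scatter. The bigger question is whether you can fix the number of attractors, since a mistaken constraint distorts everything estimated around it. Fitted isotope effects in microbial cultures, for instance, can drift, probably by absorbing oxygen exchange missing from the model.

That requires the constraint to be wrong. With people it can be: attraction is graded along edges and near vertices, so four prototypes, even at the corners, can undercount, and you would map the density by serial reproduction. Your generator, however, contains exactly four points and a known rule.

Use an ordinary four-prototype fit. Assign each dot to its nearest prototype, set the pull to one fifth, minimise squared error and report the coordinates.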